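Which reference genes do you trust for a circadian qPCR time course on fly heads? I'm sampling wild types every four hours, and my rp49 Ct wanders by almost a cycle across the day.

I'd use rp49 (RpL32) together with two others, such as eIF1A and Rap2l, and normalize to their geometric mean once you've checked them in your own samples. rp49 is a standard reference for head time courses, so a wander of almost one cycle is more likely to reflect RNA input or reverse transcription than a real rhythm.

Run all three on your existing cDNA. If they rise and fall together, the variation is loading, and normalization will handle it. If rp49 alone moves, with the same phase across biological replicates, drop it and try Act5C or alphaTub84B instead. Rank candidates with geNorm or NormFinder, aiming for a geNorm M below about 0.5, and check that their ratios show no daily pattern.

For the next series, collect at least three replicates of 30 to 50 heads per time point, keeping them frozen while sieving. Treat with DNase and reverse transcribe equal amounts, say 500 ng, with one master mix. Randomize extraction order, since processing in time order can turn a batch effect into a rhythm. Keep each gene's time course on one plate, with primer efficiencies of 90 to 110 percent.

Include per or tim as a positive control. Both should peak in the early night, around ZT14 to ZT16.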